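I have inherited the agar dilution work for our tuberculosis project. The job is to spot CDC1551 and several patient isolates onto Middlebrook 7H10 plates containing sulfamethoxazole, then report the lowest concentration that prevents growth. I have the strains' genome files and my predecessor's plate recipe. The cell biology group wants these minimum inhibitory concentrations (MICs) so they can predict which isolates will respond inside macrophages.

What would these bacteria meet in a macrophage that my agar leaves out? Vitamin B12 is a likely answer. CDC1551 has impaired MetH, and B12 turns off its substitute, MetE. Folate should then pile up as unusable methylfolate, leaving the cells far more sensitive to sulfonamides. The inherited recipe would hide that.

I'll search every genome for metH truncations and include H37Rv as my intact reference. Then I'll pour three plate series: ordinary agar, agar with B12, and agar with both B12 and 1 mM L-methionine. I can't assume broth concentrations transfer to agar, so I'll start cyanocobalamin at 1 µM, keep the plates dark, and titrate until the endpoint settles.

Each series needs drug-free plates. If B12 alone prevents growth, I have no MIC to report.

I'll divide ordinary MICs by B12 MICs, expecting big ratios only from defective strains. Persistence with methionine would point beyond mere starvation. The evidence covers few strains, so I'll request treated and untreated macrophage counts for both genotypes at 0 and 72 hours, with serum present.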